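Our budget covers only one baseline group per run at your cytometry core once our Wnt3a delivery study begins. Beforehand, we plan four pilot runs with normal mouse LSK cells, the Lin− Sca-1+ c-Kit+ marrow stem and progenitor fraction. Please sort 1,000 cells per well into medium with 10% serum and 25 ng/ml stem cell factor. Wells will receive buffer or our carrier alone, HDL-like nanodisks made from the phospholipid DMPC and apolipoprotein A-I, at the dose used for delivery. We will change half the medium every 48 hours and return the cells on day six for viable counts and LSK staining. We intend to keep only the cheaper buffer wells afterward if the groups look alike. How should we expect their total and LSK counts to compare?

Empty nanodisks are biologically active, since apolipoprotein A-I and phospholipid together remove cholesterol from cells, and blood progenitors are sensitive to membrane cholesterol. Whether that matters depends on the amounts. You have not given the dose, but even 1 µg/ml DMPC in a 200 µl well is about 300 pmol of lipid, whereas a thousand small cells hold only a few picomoles. Each feeding would renew that excess if the fresh medium contains carrier.

Serum could blunt the effect, because at 10% it already supplies lipoproteins and tens of micrograms of cholesterol per milliliter. A very low carrier dose might disappear against that background. However, your disks start free of cholesterol, and at tens of micrograms per milliliter they would rival the serum pool, both accepting cholesterol and donating phospholipid. Cholesterol removal can dampen growth factor signaling, while extra lipid may support survival and division. With stem cell factor as the only added cytokine, your cells will be growing suboptimally, leaving room for a benefit.

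Small effects also accumulate. Shortening a 24-hour cycle to 21 hours gives nearly one extra doubling in six days. By comparison, sorting error should be only a few percent, and gentle medium changes should cost both groups similar numbers of cells. Variation between runs matters more: if the paired ratio varies by 25%, four runs leave an uncertainty of about 40% either way. The groups could therefore look alike while differing enough to distort your Wnt3a result.

I would expect the counts to differ, with my best guess being more total cells and more LSK cells with nanodisks, though not necessarily a higher LSK percentage. I am only moderately confident of a difference and less sure of its direction, but the risk of crediting Wnt3a with a carrier effect is real. Run the pilots, and make dose-matched empty nanodisks your single baseline afterward, since that comparison isolates Wnt3a whichever way the carrier acts.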